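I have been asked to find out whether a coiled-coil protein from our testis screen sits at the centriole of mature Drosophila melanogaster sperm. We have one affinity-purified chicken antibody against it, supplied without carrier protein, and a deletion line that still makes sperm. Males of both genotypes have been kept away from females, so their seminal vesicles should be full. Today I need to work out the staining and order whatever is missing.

The natural first move is to reach for goat anti-chicken. But that reagent is itself IgG, and most goat or donkey IgG conjugates light up the nuclear base of these sperm unaided. I could get my hoped-for spot with no target there.

Chicken IgY and alpaca VHH appear to spare that region, so I will use an anti-IgY VHH if I can buy one. Otherwise I will label our primary directly, at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour, and then desalt. I should expect a dimmer signal without amplification.

Clean staining by a directly labeled primary is only an inference from a few conjugates, so I need nonimmune IgY at the same dye load and concentration. If I use the VHH, I will run it alone. Either control must be blank on mature sperm at my experimental settings, since younger cells can look clean regardless. Finally, a real spot should disappear in the deletion line.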